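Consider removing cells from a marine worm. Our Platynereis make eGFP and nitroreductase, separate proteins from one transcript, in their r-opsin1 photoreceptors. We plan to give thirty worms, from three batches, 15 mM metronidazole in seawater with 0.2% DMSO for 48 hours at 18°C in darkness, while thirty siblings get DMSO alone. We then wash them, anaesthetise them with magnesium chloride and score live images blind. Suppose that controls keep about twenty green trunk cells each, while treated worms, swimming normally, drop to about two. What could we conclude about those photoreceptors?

Your images respond to eGFP, so the question is whether living photoreceptors could go dark. A stressed cell might turn down r-opsin1 transcription, but eGFP usually persists for a day or more, and probably longer at 18°C. Even an immediate shutdown should leave dimmer but countable cells after 48 hours. Losing nine in ten this way would require most to have started barely above your detection limit. Because eGFP is a separate protein, turnover of damaged nitroreductase would not take it along. Quenching is also unlikely after washing, and darkness and anaesthesia are shared with the controls.

Metronidazole at 15 mM might instead harm these cells without nitroreductase, which DMSO controls cannot reveal. However, its toxicity depends on reduction of the nitro group, which is inefficient in ordinary aerobic animal cells. Poisoning severe enough to remove 90% of a neuronal population would probably affect swimming too, although subtler injury elsewhere remains possible.

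You could reasonably conclude that the treatment ablated about 90% of the labelled trunk photoreceptors, most likely through nitroreductase activation of the drug. Had they survived, you would expect roughly twenty cells, perhaps fainter, in their usual positions. The result does not establish complete removal, permanence or loss of the eye photoreceptors. TUNEL staining partway through treatment would confirm death directly, and drug-treated worms lacking nitroreductase would be the right comparison for later behavioural work.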